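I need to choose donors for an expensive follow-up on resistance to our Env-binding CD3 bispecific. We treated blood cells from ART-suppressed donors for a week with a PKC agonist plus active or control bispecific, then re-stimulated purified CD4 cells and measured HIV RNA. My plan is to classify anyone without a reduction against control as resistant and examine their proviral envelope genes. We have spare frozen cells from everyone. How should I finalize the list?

First establish who could have shown a reduction. In some donors the agonist alone lowers re-stimulated RNA, which may make susceptible virus look resistant. Repeat the assay from everyone's spare vials, adding vehicle and agonist-only cultures. Using a cutoff chosen beforehand, mark donors whose agonist/vehicle ratio falls further than replicate scatter explains. Classify their null results as undetermined. Unmarked nonresponders with readily quantifiable control RNA are stronger candidates for resistance. Keep both groups in the follow-up with separate labels, because support for this distinction is slim and a mark does not establish why someone failed to respond.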